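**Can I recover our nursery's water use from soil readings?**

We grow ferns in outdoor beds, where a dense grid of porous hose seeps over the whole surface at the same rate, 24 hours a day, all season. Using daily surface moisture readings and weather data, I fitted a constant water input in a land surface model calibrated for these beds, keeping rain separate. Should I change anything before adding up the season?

**Best answer:** Fitting a constant input is the standard approach, and its weakness appears when watering comes in pulses. Those can leave modeled soil wetter for the same volume. With 0.01 cm³/cm³ potentially worth 20% or more, morning watering can be overestimated by about half despite excellent correlation. Your hoses seep around the clock, so that mismatch is absent. Keep your fit, multiply the rate by the season's length, and report it. Those magnitudes are not consistent across labs, so check your own sensitivity by shifting the readings by 0.01 and refitting.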